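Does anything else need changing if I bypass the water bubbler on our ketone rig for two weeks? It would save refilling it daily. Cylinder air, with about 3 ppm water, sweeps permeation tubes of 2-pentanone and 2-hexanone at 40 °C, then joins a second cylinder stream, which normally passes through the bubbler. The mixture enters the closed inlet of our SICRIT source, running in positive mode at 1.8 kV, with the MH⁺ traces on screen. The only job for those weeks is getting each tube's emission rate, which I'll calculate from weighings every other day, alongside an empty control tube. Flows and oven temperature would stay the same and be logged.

Removing the bubbler leaves the source with air containing only a few parts per million of water. That can change proton transfer and clustering in the discharge, so the MH⁺ traces may shift even while the ketone supply stays constant. If emission rates were being inferred from those traces, the change would matter greatly. They will instead come from mass lost over time, so the question is whether the bypass can reach the tubes or the balance.

A steady weight loss could be misleading if part of it were water leaving the tube walls as they adjusted to drier gas. However, the tubes already sit in dry cylinder air, and the humidified stream joins only downstream of them. Their surroundings therefore do not change. Moisture picked up during weighing, along with balance drift or handling effects, should appear in the empty control tube as well.

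An unusually small loss could reflect a cooler oven or ketone accumulating around the tubes, but temperature and flows are being held constant and logged. Bypassing the bubbler removes a little resistance from the second line, yet with the same total flow entering the same inlet, pressure at the tubes should be essentially unchanged. Permeation is in any case governed mainly by temperature and the ketone's vapor pressure, and responds little to small changes in carrier pressure. A slow emitter might lose little between successive weighings, but two weeks provide seven or eight points for a slope, and that limitation would be identical with the bubbler in place.

The resulting rates will also remain applicable when humidification resumes, because the added water again enters after the ketones have left the tubes. Dry air poses no evident hazard to the discharge source, and whatever it does to the displayed signals has no route into the calculation. Daily refilling would thus maintain a condition on which this measurement does not depend.

The bubbler can be bypassed for the two weeks with nothing else changed.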